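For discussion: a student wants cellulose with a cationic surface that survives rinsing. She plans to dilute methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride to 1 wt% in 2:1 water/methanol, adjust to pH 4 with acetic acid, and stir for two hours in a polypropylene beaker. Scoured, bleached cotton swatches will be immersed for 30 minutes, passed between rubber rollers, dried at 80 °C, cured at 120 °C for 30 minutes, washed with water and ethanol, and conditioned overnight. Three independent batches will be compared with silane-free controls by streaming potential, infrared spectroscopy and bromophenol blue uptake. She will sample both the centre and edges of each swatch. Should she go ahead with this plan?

Durability depends on the silane hydrolysing in the bath and then condensing mainly on the fibre. Premature condensation is therefore a possible failure, but pH 4 favours hydrolysis while keeping condensation slow, and two hours at 1 wt% is unlikely to produce a gel. The octadecyl chain encourages aggregation, although the charged head group and methanol should keep the material dispersed. Polypropylene also avoids the loss of silane to glass walls.

A more serious question is whether she could mistake adsorbed surfactant for a lasting coating, since a long-chain cation will cling to negatively charged cotton without reacting. Drying and curing at 120 °C should, however, form a crosslinked siloxane network with some bonds to cellulose, and the water and ethanol washes should remove most loose material. The bonds to cellulose can hydrolyse, but the network's insolubility also holds it in place. Her aim is survival through rinsing, so she does not need to prove covalent attachment. Acid damage to the cotton is unlikely because acetic acid is weak and largely evaporates during drying.

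Among the measurements, infrared is the most likely to disappoint, because siloxane bands overlap the strong carbon–oxygen bands of cellulose. The alkyl stretches near 2850 and 2920 cm⁻¹ should be more informative, and the conclusion does not rest on them alone. Bromophenol blue reports accessible cationic sites, with the silane-free controls accounting for background uptake. Swelling can alter the size of the streaming potential, but would hardly explain a reversal from negative to positive. Migration during drying could leave an uneven coating, which her centre and edge samples should detect.

She should go ahead as planned. I am fairly confident that the risk of the charge rinsing away is low, and her measurements on washed swatches would reveal it if it did.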